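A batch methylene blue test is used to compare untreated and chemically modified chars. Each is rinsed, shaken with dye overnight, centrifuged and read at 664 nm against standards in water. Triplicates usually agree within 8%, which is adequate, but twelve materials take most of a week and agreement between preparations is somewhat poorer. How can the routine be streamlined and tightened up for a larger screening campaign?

I would run one fixed dose in parallel tubes and read in 96-well plates, reserving isotherms for finalists. Your triplicates are adequate, so put the replication into independent preparations.

1. Standardize the solids. Sieve to one fraction, such as 75 to 150 µm, wash to steady pH and conductivity and colorless rinses, and dry identically.
2. Fix the conditions. Start with 20 mg in 10 mL of 10 mM pH 7 phosphate in polypropylene tubes, choosing a dye concentration that gives 20 to 80% removal. Make standards in the same buffer and check final pH.
3. Batch the work. Weigh ahead, use a repeating dispenser and shake overnight at 25 °C. Three preparations in duplicate make 72 tubes for twelve materials, about two days' work.
4. Spin, dilute below about 5 mg/L and read 200 µL per well. A sipper cell is a good alternative without a plate reader.
5. Include dye-only tubes, char-only blanks and a reference char in every run. A steady reference points to preparation as the source of scatter.
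6. Once per modification, especially a harsh oxidation, add dye to char-only supernatant and scan from 500 to 750 nm. A shifted peak or recovery outside 90 to 110% suggests leachate interference, which blank subtraction cannot fix, so wash further and rank that char only once it passes.

Run a few previously tested chars first to link the two datasets.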